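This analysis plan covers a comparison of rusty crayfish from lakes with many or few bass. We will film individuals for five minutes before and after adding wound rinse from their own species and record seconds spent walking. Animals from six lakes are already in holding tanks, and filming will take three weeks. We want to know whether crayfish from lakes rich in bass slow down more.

All lakes will be compared using one cue pool, since daily donors would cost more animals and change the stimulus between days. We will combine rinse from three donors, including both sexes, promptly freeze daily portions at −20°C, and dilute tenfold after thawing. Northern crayfish rinse keeps about a month, but reports are mixed and our species differs. We will therefore first compare fresh cue, frozen cue and water at our working dose, scoring (after − before)/before. We will proceed if both cues similarly reduce movement, retaining water controls throughout to detect fading.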